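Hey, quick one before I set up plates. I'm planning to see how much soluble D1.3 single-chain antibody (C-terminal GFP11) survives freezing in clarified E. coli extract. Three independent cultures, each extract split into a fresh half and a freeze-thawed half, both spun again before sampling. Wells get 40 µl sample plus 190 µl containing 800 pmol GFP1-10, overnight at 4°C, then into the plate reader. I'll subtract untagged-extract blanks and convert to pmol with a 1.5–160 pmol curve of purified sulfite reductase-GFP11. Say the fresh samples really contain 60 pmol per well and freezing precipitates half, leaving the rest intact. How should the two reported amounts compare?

I'd first check whether the detector could run short. There are 800 pmol of GFP1-10 against 60 or 30 pmol of tag, roughly a 13-fold or 27-fold excess, and both amounts sit inside the standard curve. At about 3.5 µM overnight, complementation should proceed to a similar extent in both, even in the cold.

Next I wonder whether GFP11 on an scFv gives the same signal as it does on sulfite reductase. Tag accessibility could differ, although an exposed terminal tag and a long incubation should keep that modest. More importantly, the surviving antibody is the same intact protein as the fresh material, so any calibration factor applies to both. If the response were 20% low, I'd read 48 and 24 pmol, which is still two to one. To distort the ratio, freezing would have to change the signal per surviving molecule, and your premise gives me no reason to expect that. The second spin removes the precipitate, so its tags won't contribute.

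I'd expect the freeze-thawed samples to report about half the fresh amount, roughly 30 versus 60 pmol per well, with the ratio more secure than the absolute values. Go ahead and set up the plates.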